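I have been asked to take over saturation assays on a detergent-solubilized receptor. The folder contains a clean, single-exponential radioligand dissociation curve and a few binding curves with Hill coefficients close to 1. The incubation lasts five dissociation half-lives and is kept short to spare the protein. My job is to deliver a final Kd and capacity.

Nothing here shows me that binding has stopped changing. Solubilized receptors can overshoot and then settle, apparently as sites move to lower affinity, and neither tidy dissociation nor a Hill coefficient of 1 excludes that. Digitonin-solubilized M2 from Sf9 cells needs about 15 hours with [³H]N-methylscopolamine at 30 °C despite peaking around 20 minutes. My receptor may differ, so I need its own time course.

I will follow concentrations below, near, and above Kd, sampling closely for an hour and again at 3, 6, 9, 15, and 21 hours. If counts drop, what matters is where they end. A steady, nonzero level favors redistribution, in which case a short incubation exaggerates affinity, capacity, or both. An unending slide suggests inactivation.

I will pick a time when all three traces have settled and check their endpoints against an independent saturation curve. If I still suspect that a fragile fraction has died, I will add saturating radioligand late and see whether the missing binding returns.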